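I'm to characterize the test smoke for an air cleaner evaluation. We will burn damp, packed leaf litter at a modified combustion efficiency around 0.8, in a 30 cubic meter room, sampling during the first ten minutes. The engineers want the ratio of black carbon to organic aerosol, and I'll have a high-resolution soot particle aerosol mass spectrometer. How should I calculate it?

Overlapping organic peaks are the obvious objection, but at high resolution I can separate them from pure carbon ions.

What bothers me more is that I must heat a fragile mixture fiercely in order to see it. Conditions that drive a wanted change can drive unwanted ones, whose products then pass for the real thing. Radiochemists face this when attaching fluorine-18 to amino acid esters, since heat and base can also scramble the molecules' handedness.

My heat comes from the laser, and my vulnerable material is the organic bulk of smoldering smoke. Some probably chars in the beam, yielding true carbon ions that no peak fitting can reject. If I counted them all, I could overstate black carbon tenfold, and the engineers would think they had tested against much more soot than they had.

The known excess lies in C₅⁺ and above, which can be nine tenths of the cluster signal, with C₅⁺ foremost. So I'll sum C₁⁺ through C₄⁺ only, constraining C₁⁺ from C₃⁺ with the calibrant's ratio. I'll base the ionization efficiency on those ions, correct for collection efficiency, and divide by organics from the same laser-on periods. Thermal-optical filter measurements from a few burns should match that four-ion ratio.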